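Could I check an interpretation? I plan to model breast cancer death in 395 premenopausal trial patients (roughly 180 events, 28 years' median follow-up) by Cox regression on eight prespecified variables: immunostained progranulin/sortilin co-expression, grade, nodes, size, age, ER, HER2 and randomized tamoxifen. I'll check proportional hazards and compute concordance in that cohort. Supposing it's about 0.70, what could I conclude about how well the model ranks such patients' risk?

Let's follow a patient's risk from the tumour to that 0.70. We start with tissue, of which only a stained sample gets scored, so heterogeneity is left behind, and more detail goes when staining becomes a category. That blurs the predictor, but the loss is already reflected in our concordance. Next, the patient becomes a follow-up time ending in breast cancer death or censoring. Some will die of other causes, and censoring them means we rank cause-specific hazard. In women premenopausal at entry, those deaths should be a modest share, mattering more for absolute risk than for ranking.

Now the data become coefficients, and here noise can turn into apparent signal, because we fit and score the same people. How much? We have about 180 events for perhaps ten coefficients, with no variable selection. Noise contributes about ten to the model chi-square, whereas a concordance of 0.70 suggests a total of very roughly 80 to 100. That implies shrinkage near 0.9 and optimism of roughly 0.01 to 0.02. We would need something like 0.05 or more to change our description, which is unlikely unless the staining cut-off or model form was tuned against these outcomes.

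Finally, coefficients become ranked pairs, and timing gets averaged away. ER and grade often matter differently early and late, so one number over 28 years can hide better early and weaker late discrimination. Your proportional hazards check addresses this.

So we can conclude that the model ranks such patients moderately well: in about 70% of comparable pairs, the woman who dies of breast cancer sooner has the higher score. For similar new patients we would expect roughly 0.68 to 0.69, with sampling uncertainty of about 0.04 either way, and a bootstrap can supply the corrected figure. This doesn't establish calibration or what progranulin/sortilin adds, which needs comparison with the seven-variable model.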